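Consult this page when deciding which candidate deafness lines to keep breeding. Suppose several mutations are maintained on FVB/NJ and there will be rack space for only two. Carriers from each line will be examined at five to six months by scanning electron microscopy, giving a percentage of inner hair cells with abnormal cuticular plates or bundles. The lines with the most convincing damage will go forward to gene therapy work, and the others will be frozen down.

Rank each line against wild types of its own age, and give no credit for enlargement alone if those controls are often flagged. In one FVB/NJ colony, wild-type inner hair cell plates are enlarged and knobbed by four months, when area scoring cannot separate them from diap3-related swelling. By six months they can overhang supporting cells. Judging by youthful appearance could therefore commit us to treating a defect that the mutation never caused.

1. Reserve wild types for every collection age, plus a group aged one to two months. Obtain at least three cochleas per age and genotype, matched for colony, processing, position and viewing angle. This is the essential step, as it exposes any overlap, although it cannot resolve it. Good hearing is no substitute, because wild types with altered plates appear to hear well.

2. Split the damage percentage into a plate fraction and a bundle fraction, each out of the cells examined. In diap3 overexpressors, fused bundles go with smaller auditory brainstem responses, whereas enlarged plates do not. A combined score could bury the more useful finding.

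3. Have a blinded reader apply the criteria to young and older wild types, since the change is not established in other colonies. If both are rarely flagged, retain ordinary surface scoring. If young plates are often flagged, review the criteria and specimen preparation and repeat. If only older plates are often flagged, go to step 4. That pattern shows an age-related change, but leaves open whether it is normal aging or pathology linked to strain or housing.

4. For lines whose case rests on plates, compare carriers and same-age controls by transmission electron microscopy. Cut radially at a matched site, such as the 16-kHz region. Wild-type interiors are still homogeneous at six months, and young diap3 mutants have displaced or discontinuous plates. The technique is feasible but laborious, and whether it discriminates between older groups remains unsettled.

5. Allocate the racks to lines with damage beyond their controls, so that therapy has something to correct. Where control plates are commonly flagged, require excess fusion, cell loss or interior defects, and freeze down lines that offer only large plates.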